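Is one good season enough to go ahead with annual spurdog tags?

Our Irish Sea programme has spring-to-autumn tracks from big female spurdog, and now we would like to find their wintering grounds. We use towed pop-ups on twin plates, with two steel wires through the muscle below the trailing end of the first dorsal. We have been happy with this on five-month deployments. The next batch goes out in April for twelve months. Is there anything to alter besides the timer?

Yes, alter where the wires go. Five months is too short to reveal the weakness of your mount. Wires can cut slowly through that thin muscle and free the entire harness after six months or a little more. For April fish, that means October or November, just before the season you want.

Slide both plates towards the head until the front holes lie over the root of the first dorsal spine. Take your front hollow needle through the cartilage there, from one flank to the other. It will feel stiffer going than you are used to. Stay out of the hard spine and above the backbone, and work out the depth beforehand by dissecting a dead fish of the same size, since there is no set figure. The back wire still crosses muscle, parallel and one hole spacing behind.

A year is achievable this way, though the evidence is slight and confined to pregnant females. To check yours, note why each short track ended and search for the tag. If it came up early complete with plates and harness, suspect that the wires pulled out.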